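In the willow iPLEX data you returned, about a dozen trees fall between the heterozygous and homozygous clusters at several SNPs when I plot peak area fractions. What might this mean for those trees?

My best bet is that those trees are polyploid, which is common in willows. Triploid heterozygotes give allele fractions near 0.33 and 0.67, and tetraploids near 0.25, 0.50 and 0.75. Plot each tree across all its SNPs, correcting for each assay's skew using the means of all three diploid genotype clusters, and compare these explanations:

1. With polyploidy, the same trees repeatedly fall at those fractions, and triploids lack a 0.50 group. Confirm by flow cytometry on fresh leaves alongside a known diploid, then score allele dosage, because diploid calls will mislead.

2. Mixed DNA gives shifts that vary in size between samples, often with excess heterozygosity. Extract again from a single shoot, and the shifts should disappear.

3. Weak or inhibited DNA gives low peaks, leftover extension primer and fractions that wander between replicates. With low peaks, background area for the absent allele can also pull homozygotes inward. Replot after subtracting each peak's exported area uncertainty from its area, setting negatives to zero, and see whether the trees rejoin the homozygotes. Repeat weak samples after cleanup or at a fivefold dilution.

4. Duplicated loci or primer site variants give reproducible shifts at only a few SNPs, often in one species or family. Drop or redesign those assays.

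I would rerun fresh extracts in duplicate with a few normal trees. If flow cytometry is unavailable, microsatellites showing three or four alleles at several loci are good supporting evidence. Check species records too, since white and crack willow are usually tetraploid, and see whether the twelve share a genotype, as they could be one clone.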